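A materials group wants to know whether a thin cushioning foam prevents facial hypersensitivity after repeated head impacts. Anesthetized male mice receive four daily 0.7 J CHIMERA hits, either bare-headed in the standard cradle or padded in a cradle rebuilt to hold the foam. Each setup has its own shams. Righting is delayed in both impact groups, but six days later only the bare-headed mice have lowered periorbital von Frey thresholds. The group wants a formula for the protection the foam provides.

Most people would first calculate protection = 1 − (padded drop)/(bare drop), measuring each drop from its sham mean. To see what this assumes, consider how a drop arises.

The cradle determines where the piston meets the skull. Hits over bregma can sensitize the face, whereas equal hits about 5 mm forward can leave it near normal. Both delay righting, so righting cannot reveal a shift between them.

Let D(x) be the unpadded drop at site x, and let p be the fraction the foam prevents. A simple model is:

Bare threshold = sham mean − D(x₁) + error.

Padded threshold = sham mean − (1 − p)D(x₂) + error.

The obvious calculation therefore estimates 1 − (1 − p)D(x₂)/D(x₁). This reduces to p when both sites give the same unpadded drop. If the rebuilt cradle moves contact forward so that D(x₂) approaches zero, even useless foam appears almost fully protective. The procedure follows from this.

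1. Ink the piston and locate contact relative to bregma in each cradle.
2. If the locations differ, pilot sham and unpadded hits at bregma and at the other location, using equal energy. Fit threshold = sham mean + site effect, and estimate the difference between sites with a confidence interval.
3. Confirm that bare bregma hits produce the phenotype, using grimace around day five and trigeminal Egr1 around day seven. Brain glial markers alone are insufficient because they can rise without allodynia.
4. Size the main experiment from the bregma drop and its variability. Align every head by external landmarks and verify bregma contact with and without foam.
5. Calculate the original ratio from these matched groups, bootstrapping mice for an interval.

Evidence for the site effect is sparse and defines no sharp boundary. D(x) must therefore be measured on this rig, and the existing data cannot be corrected by assuming a loss per millimeter.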